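Two tests that lean on the same fragile step can be wrong together, and their agreement will feel like proof.

Take a mouse engineered so that a glowing protein marks where a gene is active. You check it with an antibody to the gene's natural product. If the glowing protein carries a fragment of that product, the antibody may simply recognise the marker, giving beautiful overlap regardless of accuracy.

Or take an optical scan of the eye. Collagen changes the polarization of returning light, which can make sound tissue look like a hole. Viewing another plane shows the hole again, since every plane relies on that same light. Keep both examples in mind as we enter the diagnostic laboratory.

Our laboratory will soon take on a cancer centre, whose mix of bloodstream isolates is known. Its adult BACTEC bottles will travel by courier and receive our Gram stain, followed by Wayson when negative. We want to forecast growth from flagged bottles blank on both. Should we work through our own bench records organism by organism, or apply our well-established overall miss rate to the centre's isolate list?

Notice that the follow-up repeats a requirement of the first test. Anything that tends to fail that requirement gets two chances to hide, with much the same odds. Wayson is our antibody, our second viewing plane: a new look that still needs cells on the slide. One overall rate would spread the misses evenly and badly underpredict yeasts.

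So go organism by organism. Wayson recovers over four fifths of overlooked Gram-negative bacteria, about half of Gram-positive cocci, and only a fifth of yeasts, perhaps because scattered clumps miss the drop. Yeasts, largely Candida albicans, end up as roughly half the double misses. These are one laboratory's proportions, so calculate ours at each staining step. Then multiply each group's double-miss rate by its prevalence at the cancer centre, and rescale the products to sum to one.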